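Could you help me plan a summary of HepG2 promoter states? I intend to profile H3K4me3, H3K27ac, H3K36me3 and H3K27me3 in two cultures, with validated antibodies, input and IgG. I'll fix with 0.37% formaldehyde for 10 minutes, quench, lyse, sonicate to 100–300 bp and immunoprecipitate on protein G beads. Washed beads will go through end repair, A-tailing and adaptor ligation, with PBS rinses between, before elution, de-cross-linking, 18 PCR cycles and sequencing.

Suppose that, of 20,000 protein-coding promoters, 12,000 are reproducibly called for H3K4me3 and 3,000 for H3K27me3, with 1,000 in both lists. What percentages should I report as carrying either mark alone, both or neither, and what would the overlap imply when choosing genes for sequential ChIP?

The direct reading gives four mutually exclusive classes. Subtracting the 1,000 shared promoters from each list leaves 11,000 with H3K4me3 alone (55%) and 2,000 with H3K27me3 alone (10%). Another 1,000 carry both (5%), and 6,000 carry neither (30%). The overlap represents 8.3% of H3K4me3 promoters and a third of H3K27me3 promoters, and these are your candidates for bivalency.

Could the preparation undo that reading? The fixation is light compared with the usual 1% formaldehyde, so one might wonder whether chromatin will survive the washes and on-bead enzyme steps. That would matter much more for a transiently bound transcription factor. Histones have DNA wrapped tightly around them and can be immunoprecipitated with no cross-linking at all, and PBS rinses are mild. Adaptors are also ligated while the DNA is still double-stranded, before elution and de-cross-linking. With validated antibodies, controls and calls that reproduce in both cultures, there is no reason to expect the preparation to change these classes.

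The overlap does need careful wording. Separate ChIPs average over many cells, so a promoter can appear in both lists because the marks share a chromatin fragment, or because they occupy different alleles, cells or neighbouring nucleosomes. Your sequential ChIP is the right test of whether they share a fragment. Choose genes from the 1,000 with strong, directly overlapping signals in both cultures, and place amplicons within that overlap. Include promoters with each mark alone, along with an IgG second pull-down to measure carry-over.

The straightforward summary holds: report 55% H3K4me3 alone, 10% H3K27me3 alone, 5% both and 30% neither, describing the shared group as candidate bivalent promoters.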